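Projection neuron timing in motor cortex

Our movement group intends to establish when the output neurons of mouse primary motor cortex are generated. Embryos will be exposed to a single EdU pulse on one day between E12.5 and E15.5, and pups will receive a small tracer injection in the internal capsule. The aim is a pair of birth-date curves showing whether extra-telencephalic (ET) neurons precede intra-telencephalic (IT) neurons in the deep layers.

1. Reserve an E12.5 litter for a pilot. In the newborn barrel field, both small subcortical injections and callosal tracing miss essentially all neurons born that day. Counting capsule-negative cells as IT there could falsely put IT first. Motor cortex needs its own check.
2. Fill the callosum at P5 with 0.5% fluorescent cholera toxin B, so that IT identity rests on a label. This is feasible for the barrel field, but has not been shown to beat exclusion for accuracy.
3. Adjust the sites to catch motor axons, and confirm confinement to the tract after two hours, because spilled tracer can mark other pathways.
4. Place 27.6 nl of a second color in the opposite capsule. Analyze that side at P10, since it receives both labels.
5. Count the pilot's EdU-positive neurons that carry neither color. This shows whether the early gap occurs here too.
6. Within each tracer and layer, express traced EdU-positive neurons per section as a fraction of their sum over dates, which removes differences in overall yield. Compare those curves, leaving untraced neurons unclassified.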